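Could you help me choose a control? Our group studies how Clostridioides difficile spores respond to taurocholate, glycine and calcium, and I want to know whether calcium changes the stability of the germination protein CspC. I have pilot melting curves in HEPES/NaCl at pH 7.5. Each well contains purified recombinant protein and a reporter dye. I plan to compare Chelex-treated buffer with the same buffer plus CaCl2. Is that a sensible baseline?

The standard control strips out calcium, which can mislead when the readout is spore germination. Spores appear to need low-micromolar calcium, probably as a cofactor, so stripping it makes the much larger co-germinant signal look essential. Those assays should retain background calcium and test depletion separately.

Your wells hold only purified protein, so there is no downstream germination step to block. Go ahead with Chelex. Exchange the protein into treated buffer, recheck the pH, add a CaCl2 series at matched ionic strength, and compare each melting temperature with that of the depleted sample.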